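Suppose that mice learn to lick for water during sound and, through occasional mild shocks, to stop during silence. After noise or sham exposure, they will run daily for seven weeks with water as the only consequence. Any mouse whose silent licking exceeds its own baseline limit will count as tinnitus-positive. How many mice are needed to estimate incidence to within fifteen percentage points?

Model answer. Before calculating anything, notice that the limit is set under one set of consequences and applied under another. Restraint learned through a penalty fades when the penalty stops, because each lapse teaches the animal that responding is now safe.

Here, healthy mice would probably drift over their limits and inflate the incidence. More animals would only make that wrong figure more precise. Rats behave this way, but they also keep showing tinnitus-like licking under limited punishment while shams stay suppressed. Whether mice do the same needs a pilot.

Keep the final training shock schedule unchanged after exposure in both groups. Find the weakest current that breaks each mouse's spout contact, without borrowing rat currents. Start from the rat limits: no shock in the first two seconds of silence, no more than half of silent licks punished, and ten shocks per session at most. The pilot should show shams staying within baseline while some exposed mice exceed it. If so, allow about 43 exposed mice for a 95% interval, plus shams, all on that same schedule.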